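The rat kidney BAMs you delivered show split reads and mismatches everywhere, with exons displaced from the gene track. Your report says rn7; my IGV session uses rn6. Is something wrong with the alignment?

The alignment is very likely fine. Coordinates differ between rn6 and rn7, so IGV is comparing your reads with the wrong sequence and gene positions, which produces the mismatches and displaced exons.

Start a new session, choose rat rn7 (mRatBN7.2) from the genome menu, and reload the BAMs with their index files. At Actb or Gapdh, the mismatches should largely vanish. Split reads will remain, as is normal for RNA-seq, but their gaps should now match the introns.

Any custom rn6 tracks will need rn7 versions or conversion with UCSC liftOver. If your project must stay on rn6, realigning the reads is safer than converting the BAMs. Should things still look wrong on rn7, send us a screenshot with the locus and sample name.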